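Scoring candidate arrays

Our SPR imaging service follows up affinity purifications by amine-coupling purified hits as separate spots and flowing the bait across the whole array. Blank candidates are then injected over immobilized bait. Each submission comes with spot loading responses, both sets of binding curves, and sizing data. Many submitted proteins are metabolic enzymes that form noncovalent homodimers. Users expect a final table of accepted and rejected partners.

Rejecting every twice-blank candidate would discard any partner that binds only as a free subunit. Lysate can supply that form, while purified dimers conceal their interface in both formats. The frequency of this is unknown, so check each homodimer.

1. Print it at low density on a separate, lightly activated array, and record its loading. Single attachments let the other subunit leave.
2. Flow 10 mM glycine for 30–60 seconds, then running buffer. Begin at pH 3 and approach pH 2 gradually, because excess acid risks unfolding.
3. Require each dimer spot to level off at half its loading response. Proteins dissociate differently, so one spot cannot vouch for another.
4. Run bait again at 0.05–25 µM, since the interface should now be accessible.
5. Include unrelated acid-exposed spots and an unrelated analyte to reveal stickiness.
6. Accept specific, concentration-dependent binders, labeling them as monomer binders. Reject halved spots that remain blank, and mark blank spots that failed to halve as unresolved, because their monomers were never demonstrably tested.

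Do not use these steps for covalently joined subunits or proteins that unfold irreversibly.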